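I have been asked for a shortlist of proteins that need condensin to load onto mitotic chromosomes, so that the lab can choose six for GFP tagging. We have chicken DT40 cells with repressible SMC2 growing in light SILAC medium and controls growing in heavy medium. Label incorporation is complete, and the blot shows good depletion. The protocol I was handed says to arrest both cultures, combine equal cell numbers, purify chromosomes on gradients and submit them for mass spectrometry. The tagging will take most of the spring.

My shortlist depends on the ratios, and those depend on equal amounts of chromosome reaching the instrument. Chromosomes short of condensin appear to be fragile, and sharing a tube with controls will not protect them. If I mix cells, I could recover only about half as much mutant material, and even histones would look like candidates.

Could I just divide by H4? That may not rescue the data. Co-purifying proteins need not follow chromosome yield, so doubling every ratio could make unchanged background look enriched. I need to balance the samples physically, after purification.

1. I will choose a depletion time that still gives about 80% mitotic cells, accepting some residual SMC2 to limit contaminating nuclei.
2. I will grow extra mutant cells, isolate light and heavy chromosomes separately under identical conditions, and pool about three preparations of each.
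3. I will measure each pool's DNA with PicoGreen, in the linear range and before adding SDS.
4. I will pick a DNA mass m that the smaller pool can supply and take volume m/c from each, where c is its concentration. From there, they are processed as one sample.
5. I will check that all core histone ratios are near one, and only then calculate log2(R_protein/R_H4), with R as light/heavy. If they are off, I will recheck the DNA assay and consider real histone loss.

The other condensin subunits should fall selectively. Since isolation errors are no longer shared, a modest change earns a place on my list only if it recurs in independent pools.

Fragility is an inference from one cell line, so I will compare DNA yield per mitotic cell and micrococcal nuclease ladders. Lower yield with unchanged spacing would point to poor recovery. I will also be measuring only surviving chromosomes, so I want the leading candidates stained in intact cells before anyone starts cloning.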